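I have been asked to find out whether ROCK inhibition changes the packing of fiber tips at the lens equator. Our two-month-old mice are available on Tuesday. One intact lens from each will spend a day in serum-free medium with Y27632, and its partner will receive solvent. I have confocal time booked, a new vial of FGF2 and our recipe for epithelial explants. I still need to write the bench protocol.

The usual shortcut would be to copy the explant recipe, with its 100 ng/mL FGF2, but that dose is for making epithelial cells differentiate. I only need to maintain fibers, which takes about 1 ng/mL. FGF restrains Rac-dependent protrusions, and as little as 5–25 ng/mL suppresses them further and squeezes the tips together. I would be altering packing in both groups before testing anything. I cannot leave it out either, since the hexagons would deform and gain protrusions and stress fibers.

1. I will make M199 with 0.1% BSA, 2 mM L-glutamine, 100 U/mL penicillin, 100 µg/mL streptomycin and 2.5 µg/mL amphotericin B.
2. To each 10 mL, I will add 10 µL of 1 µg/mL FGF2 in PBS with 0.1% BSA, giving **1 ng/mL in every well**.
3. I will start Y27632 at 50 µM, since 100 µM makes fibers look abnormal, and check that I am below its toxic concentration in this medium. Partner lenses get matched solvent.
4. I will incubate for 24 hours at 37°C in 5% CO₂.
5. I will fix these lenses, plus some straight from the eye, in 10% neutral buffered formalin for three hours to overnight.
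6. I will stain overnight at room temperature with phalloidin and Hoechst in PBS with 1% Triton X-100.
7. I will line up solvent and fresh images at the fulcrum, looking for smooth hexagons in the youngest zone and posterior lamellipodia on slightly older fibers. Spiky hexagons suggest too little FGF2, while compressed tips without lamellipodia suggest too much. A mismatch means choosing the best of 0, 0.5, 1 and 5 ng/mL.
8. Before comparing packing, I will look in optical sections for shortened fibers and apically shifted nuclei as signs that the drug acted.

The fresh lenses matter because support for these doses is thin and largely visual. My batch may differ, and even 1 ng/mL may reduce normal lamellipodia.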